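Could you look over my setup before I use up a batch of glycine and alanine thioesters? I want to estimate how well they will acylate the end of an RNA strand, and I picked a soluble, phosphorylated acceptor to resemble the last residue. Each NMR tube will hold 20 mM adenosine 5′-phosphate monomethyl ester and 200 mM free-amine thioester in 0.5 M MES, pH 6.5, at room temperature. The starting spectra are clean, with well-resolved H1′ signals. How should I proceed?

Most people would run those tubes as written and integrate the products, and here that is right.

A phosphorylated model causes trouble when it carries more negative charge than RNA's terminal residue, as AMP, ADP and ATP do. They react poorly with thioesters, probably because that charge raises the diol's pKa, and plain adenosine is then the better choice. Your methyl ester, however, is a singly charged phosphodiester, like the linkage in RNA. Diesters react comparably to nucleosides, so keep it.

Follow the spectra for at least a day. Calculate yield as the summed H1′ integrals of the 2′-ester, 3′-ester and bis-ester divided by those of all acceptor species. Then retest promising donors on a labelled RNA duplex, using a cold denaturing gel near pH 5. A control duplex whose labelled strand ends in a 3′-phosphate should stay almost unmodified.

Experience with these small models differs between labs, so treat the duplex result as your check that the yields carry over.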